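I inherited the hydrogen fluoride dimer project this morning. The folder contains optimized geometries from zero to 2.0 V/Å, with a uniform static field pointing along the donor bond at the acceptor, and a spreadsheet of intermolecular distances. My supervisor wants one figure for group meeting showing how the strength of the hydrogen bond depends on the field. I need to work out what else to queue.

A field can deepen a dimer's binding while leaving its contact length almost unchanged. That rules out the spreadsheet as my answer. The contact force constant is no safe replacement, since it describes the well's curvature. I need the depth, measured against monomers sitting in the same field.

First I'll check that every dimer is the linear conformer the field favors, including the zero-field one, and that automatic reorientation was off. Then I'll get CCSD/aug-cc-pVTZ geometries and harmonic frequencies at each point.

The essential missing jobs are the monomers, optimized at every field with their dipoles aligned. A lone polar molecule is stabilized by the field too, and reusing its zero-field energy would pass that off as binding.

For all species I'll run triple- and quadruple-zeta CCSD(T), extrapolate the correlation energy as (64E₄ − 27E₃)/37, and add the large-basis Hartree–Fock energy. My figure will show D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). The caption must say that higher is stronger and that deformation and reorientation costs are included.

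Beside it goes Δν = ν(F) − ν(0) for the donor stretch, which I'll identify from the displacements. An increasing red shift and a longer donor bond would back up strengthening. Hydrogen fluoride shifts by roughly 80 cm⁻¹ per V/Å on its own, so I need the monomer curve too.

I'll also plot Δν against D. I expect qualitative agreement above about 0.5 V/Å, but around there a red shift may come with no real gain in binding, and D decides. That onset is only coarsely known, so I'll add points nearby.

If we want a mechanism, I'll run symmetry-adapted perturbation theory with the field on, checking its total against the coupled-cluster interaction energy of monomers frozen as they sit in the dimer. Finally, I'll inspect convergence from 1.5 V/Å upward.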